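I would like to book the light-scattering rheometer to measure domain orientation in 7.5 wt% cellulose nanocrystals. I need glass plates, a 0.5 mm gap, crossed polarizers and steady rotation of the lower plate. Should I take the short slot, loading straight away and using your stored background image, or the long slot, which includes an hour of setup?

The stored image describes one spot on a window that will be moving throughout your run. Anything that scatters elsewhere along its track is missing from that reference, and so looks like sample signal.

On a rheometer, the glass or optics can produce narrow streaks perpendicular to flow, even with crossed polarizers. Flow-aligned domains give the same pattern, so you could overestimate alignment and miss weaker lobes beneath it.

Take the long slot, and spend the hour imaging the empty fixture at several lower-plate rotations, since a single blank can miss the streaks. Match your run's beam position, polarizers, exposure and gain. If streaks show up, clean and repeat. Before calculating azimuthal profiles, mask the survivors with fixed sectors sized from the blanks, and count those pixels as missing.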